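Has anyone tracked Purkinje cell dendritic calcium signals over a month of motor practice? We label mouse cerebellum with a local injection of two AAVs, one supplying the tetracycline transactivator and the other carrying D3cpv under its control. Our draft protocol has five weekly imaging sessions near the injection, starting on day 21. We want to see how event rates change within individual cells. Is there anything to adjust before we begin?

Neurons expressing this much indicator can have a limited usable life, whose length depends on cell type and expression system. Nearby interneurons with direct synapsin expression may last only about six days. For Purkinje cells with your system, expect roughly three weeks, or six with mannitol. Your final session on day 49 overshoots both, so deterioration could masquerade as a practice effect.

Give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the viruses, and provisionally finish by day 41. Subtract (sessions − 1) × spacing to find your latest start. Five weekly sessions must begin by day 13. If the cells are still too dim then, use five-day spacing and begin by day 21. Fit recovery and habituation in ahead of that date.

These estimates have little evidence behind them. Follow pilot cells every two to three days from day 3, and end your series two to three days before swelling or loss first appears. Keep taking stacks through three days after the final session, because normal resting calcium does not guarantee survival.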